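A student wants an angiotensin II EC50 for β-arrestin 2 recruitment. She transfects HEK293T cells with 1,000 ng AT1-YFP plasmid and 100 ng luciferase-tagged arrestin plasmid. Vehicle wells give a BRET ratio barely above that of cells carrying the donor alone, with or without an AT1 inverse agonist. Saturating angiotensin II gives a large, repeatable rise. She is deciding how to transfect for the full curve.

**1. What is the usual design, and when does it fail?**
Receptor is expressed in excess. A constitutively active receptor can then bind arrestin beforehand and hide the agonist response, which calls for diluting receptor DNA at fixed arrestin.

**2. Is that happening here?**
No. Prior recruitment would produce an elevated baseline that an inverse agonist lowers. Hers sits near the donor-only value and does not move.

**3. How should she proceed?**
She should keep her transfection, apply an angiotensin II concentration series, subtract the vehicle ratio and fit the EC50.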